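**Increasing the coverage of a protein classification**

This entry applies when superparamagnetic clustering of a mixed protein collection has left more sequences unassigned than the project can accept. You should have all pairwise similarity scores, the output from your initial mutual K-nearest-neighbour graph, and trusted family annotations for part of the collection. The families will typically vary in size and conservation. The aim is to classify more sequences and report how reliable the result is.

1. Avoid reclustering everything at large K. Established members can contribute most added errors, even when newcomers are placed well.
2. Run K=2 across temperatures and lock clusters that dissolve without splitting, to protect their assignments.
3. Reduce each to its member with the smallest summed distance, so it remains represented.
4. Repeat with representatives and unassigned sequences at 6, 20, 64 and all neighbours, to reach looser families. Earliest assignments stand.
5. Compare with fixed-K runs, scoring shared, gained and lost sequences separately, because evidence on where errors arise is thin.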